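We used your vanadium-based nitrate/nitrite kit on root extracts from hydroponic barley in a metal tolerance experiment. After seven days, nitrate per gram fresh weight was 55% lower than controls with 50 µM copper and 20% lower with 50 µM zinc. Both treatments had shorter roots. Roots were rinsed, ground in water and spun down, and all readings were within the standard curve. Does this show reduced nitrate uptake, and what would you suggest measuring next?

Not by itself, and the copper result may be partly an assay artefact. Roots accumulate copper that rinsing won't remove, and as little as about 2 µM in a sample can suppress the colour, even with readings within the curve. Vanadium(III) apparently reduces it to copper(I), impairing nitrate reduction and destroying the dye's diazonium intermediate.

First, spike extracts from all three groups with nitrate, at two dilutions. Recovery of 90 to 110% and matching dilution-corrected results would be reassuring. Otherwise, dilute further or use ion chromatography.

If the decreases hold, they show a smaller root nitrate pool, which reflects uptake, assimilation, export to the shoot and leakage. Reduced uptake is plausible, but 50 µM copper can also damage membranes and let nitrate escape.

I'd next measure depletion from the nutrient solution. Put intact plants in fresh, aerated solution with their respective metals and about 0.2 to 0.5 mM nitrate, let them adjust, then renew it and sample every 20 to 30 minutes for two to three hours. Choose a volume giving roughly 10 to 30% depletion, with at least four independent vessels per treatment and a plant-free control. Correct for volume loss and run everything at the same time of day. This gives net uptake. Copper will interfere here too, so use ion chromatography, or prepare standards in each treatment solution and recheck recovery as the roots remove copper. A five to ten minute nitrogen-15 nitrate pulse is better for influx, or for working at millimolar concentrations.

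At harvest, record root dry weight, since stunting can change water content, and express uptake both per gram and per plant. Shoot nitrate, total nitrogen and nitrate reductase activity will help explain a smaller pool if uptake is unchanged. Adding a 24 hour exposure helps separate early inhibition from the consequences of poor growth.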